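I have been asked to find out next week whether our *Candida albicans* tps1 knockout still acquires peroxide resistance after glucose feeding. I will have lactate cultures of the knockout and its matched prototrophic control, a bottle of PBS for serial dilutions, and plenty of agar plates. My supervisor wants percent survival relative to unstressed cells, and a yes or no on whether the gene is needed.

This knockout loses viability in PBS after lactate growth. My percentages would cancel that only if stressed and unstressed cells lost equal fractions, which I cannot assume.

So I will first hold both strains, from every treatment, in PBS, 1 M sorbitol and fresh medium for 20 minutes, then plate. Sorbitol is workable alongside prototrophs and lower mutant doses, but full recovery is unproven. Since medium allows division, the control's shortfall is my benchmark.

I will answer using only a diluent whose counts stay near medium's, with the knockout never recovering worse than the control.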